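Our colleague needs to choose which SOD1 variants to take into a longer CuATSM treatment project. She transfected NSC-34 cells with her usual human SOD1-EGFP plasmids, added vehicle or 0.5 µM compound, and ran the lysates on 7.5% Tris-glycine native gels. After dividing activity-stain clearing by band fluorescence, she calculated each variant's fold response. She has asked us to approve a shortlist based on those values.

The shortlist should wait, because its underlying activities cannot be assigned to the human protein alone. Under these conditions, SOD1-EGFP and endogenous mouse SOD1 lie too close together for reliable densitometry, however clean the fluorescence looks. Taking a fold change does not remove the host contribution. Constant spillover would shrink a real response, while any increase in host activity could mimic rescue. Poorly active or weakly expressed variants should be most vulnerable, although the bias has not been measured.

She should repeat the experiment with SOD1-tdTomato. Her existing constructs can still serve for imaging and denaturing immunoblots.

1. Pool and replate each transfection after six hours so that both treatment groups start alike.
2. Harvest at about 48 hours, run cold native gels at a linear loading, scan, and stain.
3. Confirm that untransfected and inactive-fusion controls leave the fusion positions uncleared, since support for the tag choice is qualitative.
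4. Divide background-subtracted clearing by fluorescence across matching fusion species, omitting the host band.

She can then normalize to vehicle-treated wild type on each gel and rebuild the shortlist.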